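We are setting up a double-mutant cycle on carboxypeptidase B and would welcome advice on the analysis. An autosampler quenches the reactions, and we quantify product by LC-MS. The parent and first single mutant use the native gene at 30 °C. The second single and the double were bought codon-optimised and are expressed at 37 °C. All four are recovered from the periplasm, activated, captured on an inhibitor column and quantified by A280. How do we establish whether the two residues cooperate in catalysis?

The standard route is to put the four kcat values straight into the coupling ratio, (parent × double)/(single 1 × single 2), but yours also carry differences in production. Gene version and culture temperature can make the same difficult protein appear severalfold faster or slower. An inhibitor column may retain impaired molecules, all of which absorb at 280 nm. You cannot count on the bias cancelling, because its size and direction can vary between variants.

Here is the order I would work in.

1. Build all four corners on one gene, altering only the codons for those two residues. This and a shared temperature are the priorities.
2. Purify the parent after expression at 30 °C and at 37 °C, and let activity per milligram decide. The native gene at 30 °C is a sensible first try, though no combination is always best.
3. Produce the whole set at the chosen temperature with identical host, induction, activation and purification. If the double mutant is scarce, grow more of it.
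4. Repeat from fresh cultures, and weigh the coupling against variation between preparations. Repeated injections cannot supply that estimate.
5. If possible, titrate with a tight-binding inhibitor, remembering that this also measures binding. Take kcat as Vmax/[active sites], and state [active sites]/[total enzyme].
6. Should excess substrate slow the reaction, use v = Vmax/(1 + Km/[S] + [S]/Ki). With Km close to Ki or your highest concentration, base the cycle on kcat/Km, which still requires matched samples.
7. Before claiming cooperation, remake all four at the other temperature and see whether the ratios hold.

The basis for this advice is modest and concerns a different protease, with misfolding suspected but unproven. Steps 2 and 7 test its relevance to yours. If you present data from the current batches, describe the constants as apparent, say that mutation and expression conditions cannot be separated, and do not rescale them.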